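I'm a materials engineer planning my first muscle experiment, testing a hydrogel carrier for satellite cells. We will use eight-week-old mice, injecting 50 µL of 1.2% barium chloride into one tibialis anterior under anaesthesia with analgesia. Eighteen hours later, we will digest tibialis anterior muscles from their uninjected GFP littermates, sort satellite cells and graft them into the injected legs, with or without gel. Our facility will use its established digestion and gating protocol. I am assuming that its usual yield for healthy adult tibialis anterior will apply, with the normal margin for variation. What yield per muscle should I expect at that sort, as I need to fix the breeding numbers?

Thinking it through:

The first thing to establish is which muscles reach the sorter. Barium chloride destroys fibres, and eighteen hours later the injected muscle will contain debris, inflammatory cells and activating satellite cells, all of which could alter recovery. But those muscles are your recipients. The sorted cells come from uninjected animals.

Injury can also prime satellite cells in distant muscles, which would matter if you harvested the opposite leg of an injected mouse. That signal travels through the injured animal's circulation, so it gives no reason to expect a change in littermates. At eight weeks the donors are young adults, close enough to the usual reference that I would not adjust for age. GFP could interfere with an antibody read in the same channel, but that is a routine panel matter for the facility and does not reduce the number of cells in the muscle.

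So I am confident that your assumption is reasonable. As a rough guide, I would expect several thousand sorted satellite cells per tibialis anterior, perhaps 3,000 to 10,000. Recovery depends heavily on digestion and gating, so your facility's own figure should replace mine.

For breeding, multiply the number of grafts by the cells per graft, then divide by twice the yield per muscle, since each donor provides two. For illustration, at 5,000 cells per muscle, twelve grafts of 5,000 cells need six donors before your normal margin. If you cross a hemizygous GFP parent with a wild-type mouse, about half the pups will be donors and the rest potential recipients.

Go ahead with the facility's usual healthy adult yield and its normal margin, with no correction for the injury.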